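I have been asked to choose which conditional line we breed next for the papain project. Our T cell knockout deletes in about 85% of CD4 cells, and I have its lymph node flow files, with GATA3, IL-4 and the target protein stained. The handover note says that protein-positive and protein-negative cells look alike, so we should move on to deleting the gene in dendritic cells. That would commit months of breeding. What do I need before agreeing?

I need to know that T cells are really excluded. The undeleted 15% could be failing because their deleted neighbors supply too little IL-4, which would hide an intrinsic requirement.

I'll reconstitute irradiated hosts with equal parts wild-type and mutant marrow, with donors and hosts distinguishable by CD45 alleles. That should make 1 − 0.5 × 0.85, or nearly 60%, of cells gene-sufficient. After at least eight weeks, I'll give papain and compare donors' GATA3+ IL-4+ frequencies within each mouse. If mutants lag behind responding controls, we stay with T cells. If neither responds, I'll use less mutant marrow.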